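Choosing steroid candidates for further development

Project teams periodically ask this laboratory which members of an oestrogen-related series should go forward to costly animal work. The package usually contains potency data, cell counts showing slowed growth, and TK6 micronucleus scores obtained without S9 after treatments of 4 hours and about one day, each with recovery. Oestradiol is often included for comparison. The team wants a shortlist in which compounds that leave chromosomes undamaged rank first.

Obtain a 48-hour exposure, followed by 23 hours in cytochalasin B, before ranking any growth-slowing member as micronucleus-negative. One day of treatment can miss oestradiol even with recovery and adequate cytotoxicity, so the shortlist could otherwise favour compounds whose effect merely takes longer to appear.

1. Set aside candidates that are already clearly positive, because longer treatment will not change their status.

2. For the rest, seed 100,000 cells/mL a day ahead and run exposures of 4, 23 and 48 hours together, with controls for each time. The longest is the crucial addition, possibly because arrested cells need more time to divide with the compound present. The shortest catches chemicals that act best in brief, high doses.

3. Wash, add cytochalasin B at 4.5 µg/mL, and harvest 23 hours later. This reveals which cells have divided, but adds no exposure.

4. Hold densities below one million cells/mL and log dilutions, since controls can overgrow by 71 hours.

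5. Count parallel cultures without cytochalasin B, which would prevent cell numbers from rising. Doublings are log2(final count/initial count), corrected for dilution, and relative population doubling is 100 × treated doublings/control doublings.

6. Aim for about 50% at each arm's top concentration. Oestradiol can run up to about 75 µM in both longer arms, but other compounds may need over tenfold less as exposure lengthens.

7. Flag any significant, concentration-related increase beyond historical limits at acceptable toxicity, ideally over three independent experiments, and state its exposure time. Rank a candidate as negative without activation only when all three arms are valid and negative.

8. Check negatives for cell cycle arrest or raised p21 at the end of exposure. Marked arrest casts doubt on the schedule without proving genotoxicity.

9. Explain the duration in any regulatory submission, because it exceeds the standard 1.5–2 cell cycles. The evidence is narrow, 48 hours is not a proven optimum, and its use for compounds other than oestradiol is precautionary.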